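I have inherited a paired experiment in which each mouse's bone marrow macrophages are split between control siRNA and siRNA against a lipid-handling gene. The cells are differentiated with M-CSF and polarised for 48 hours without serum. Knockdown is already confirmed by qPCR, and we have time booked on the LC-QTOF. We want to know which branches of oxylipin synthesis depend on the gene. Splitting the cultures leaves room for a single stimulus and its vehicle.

To see a decrease, I need control signals comfortably above the detection limit. That makes the stimulus my biggest decision. A23187 at 2.5 µM for 15 minutes is tempting, but its success in human macrophages does not reliably carry over to these cells. If a product is undetectable in both arms, pairing cannot rescue it. I will choose Staphylococcus aureus-conditioned medium, which tends to drive much greater formation of COX and 5-, 12- and 15-LOX products.

1. I will request ready-made medium, cleared by centrifugation and filtered at 0.22 µm, together with matching uninoculated brain heart infusion broth. Potency may vary, so one lot must cover everything.
2. I will use mice of one sex or stratify by sex, as female cells can produce roughly three to five times more.
3. After polarisation, I will change each well of the six-well plates to 1.5 mL PBS with 1 mM calcium chloride.
4. I will add 15 µL conditioned medium, giving 1% v/v, and allow 3 hours at 37 °C. Vehicle wells for every siRNA and phenotype receive 15 µL broth. A well with stimulus but no cells will reveal background.
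5. I will pipette each supernatant into 3 mL ice-cold methanol spiked with deuterated standards, then assess viability and protein in the remaining cells.
6. After more than 2 hours at −20 °C, the samples will be centrifuged, acidified and extracted on C18.
7. For each product class, I will calculate induction as (stimulated amount per mg protein) ÷ (vehicle amount per mg protein).

Support for this choice is limited and inconsistent across labs, and the longer exposure could explain part of the gain. I will therefore rehearse the procedure on surplus control cells and retune dose and duration if induction is poor or cells detach. Even then, IL-4-treated cells may not be rich in 12/15-LOX products, because Alox12 and Alox15 transcripts can remain undetectable.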